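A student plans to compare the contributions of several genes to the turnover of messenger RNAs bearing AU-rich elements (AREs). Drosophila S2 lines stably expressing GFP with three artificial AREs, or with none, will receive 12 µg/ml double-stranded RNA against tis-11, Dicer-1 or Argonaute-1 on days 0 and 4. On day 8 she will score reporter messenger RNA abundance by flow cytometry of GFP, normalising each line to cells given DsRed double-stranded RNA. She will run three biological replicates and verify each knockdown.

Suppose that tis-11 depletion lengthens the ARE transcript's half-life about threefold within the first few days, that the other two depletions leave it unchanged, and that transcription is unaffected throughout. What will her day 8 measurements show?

I picture a cell taking up tis-11 dsRNA. Over a few days its Tis11 protein dwindles, and each ARE transcript survives three times longer. With transcription unchanged, the message settles at about three times its former level within hours. GFP follows more slowly because it is stable and cleared largely by division, roughly once a day. Will the cell still be in that state on day 8? The second dose should sustain depletion, and four or five days is enough for fluorescence to get most of the way to its new plateau.

My other concern is that the cytometer sees protein, so altered translation could distort the result. A cell short of Dicer-1 or Argonaute-1 loses microRNA regulation and may grow more slowly, shifting its GFP somewhat. But the line without AREs experiences the same thing, so comparing lines largely removes it. To mimic or erase the tis-11 effect, translation would have to change about threefold on the ARE message specifically. Nothing here suggests that, and any translational repression relieved by losing Tis11 would add to the rise.

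I therefore expect tis-11 depletion to raise GFP in the ARE line roughly two- to threefold over its DsRed control, with the line lacking AREs staying near one. Dicer-1 and Argonaute-1 depletion should give values near one, or small shifts shared by both lines. Her measurements should correctly single out tis-11, although quoting an exact change in RNA abundance or half-life would require measuring the RNA directly.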